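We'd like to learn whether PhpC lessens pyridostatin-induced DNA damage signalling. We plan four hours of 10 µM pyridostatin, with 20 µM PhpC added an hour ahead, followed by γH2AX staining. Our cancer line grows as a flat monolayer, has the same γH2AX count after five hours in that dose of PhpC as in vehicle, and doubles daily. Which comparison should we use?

Testing one compound against another gets awkward if the protective one changes the signal unaided, since that change is mixed in with the protection. This can happen with the G-quadruplex probe azMultiTASQ, where PhpC alone can add foci and obscure a weakened response to the ligand.

Such masking requires a shifted baseline. Your marker is γH2AX, which PhpC leaves unchanged at your dose and timing, so both treatments start level.

Simply compare PhpC plus pyridostatin with pyridostatin alone, using vehicle to confirm induction. Count foci per nucleus at fixed thresholds, and read a reproducible drop across independent experiments as reduced damage signalling.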